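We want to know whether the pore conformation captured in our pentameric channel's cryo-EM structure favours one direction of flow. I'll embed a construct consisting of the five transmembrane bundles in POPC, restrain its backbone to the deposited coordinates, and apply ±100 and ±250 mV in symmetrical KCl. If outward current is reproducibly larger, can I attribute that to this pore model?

Asymmetric flow through an immobilised structure does raise the question of an obstruction elsewhere along the path. In whole receptors, restraints can preserve narrow extracellular fenestrations, depriving the pore of incoming ions and mimicking outward rectification.

That requires an extracellular domain, however, and your construct has none. Both mouths open straight into the bath, so there are no such fenestrations to relax.

Yes, you could attribute the asymmetry to the transmembrane model. Keep the deposited restraints, since that conformation is your subject. Run at least three 150 ns replicates per voltage, and report the two slopes with their uncertainties as properties of this construct.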